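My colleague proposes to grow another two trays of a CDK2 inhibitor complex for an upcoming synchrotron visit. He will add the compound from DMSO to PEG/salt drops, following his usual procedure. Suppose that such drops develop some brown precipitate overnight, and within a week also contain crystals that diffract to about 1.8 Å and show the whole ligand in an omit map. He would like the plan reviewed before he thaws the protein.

The plan is sound, and the DMSO stock should stay.

Stock solvent becomes a concern when adding a compound leaves heavy precipitate and no crystals. That happens with inhibitor 108600 and human CK2α1 in PEG/ammonium sulfate, where replacing DMSO with a mixture of Cremophor EL, ethanol and PEG 400 gives diffracting plates. The reason for that difference is unsettled, as is the mixture's usefulness for other complexes.

His drops, however, already deliver well-diffracting crystals with the ligand bound. Whether the brown material is protein, compound or both, it isn't preventing the result he needs. Reformulating the stock would spend protein and time on changing a condition that works, and could cost him the crystals just before his beam time.

He should set both trays with the same stock, volumes, reservoir and temperature as usual. When harvesting, he should lift the crystals clear of the precipitate, and he should inspect the omit map for each new dataset as he normally would. He can thaw the protein and go ahead.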